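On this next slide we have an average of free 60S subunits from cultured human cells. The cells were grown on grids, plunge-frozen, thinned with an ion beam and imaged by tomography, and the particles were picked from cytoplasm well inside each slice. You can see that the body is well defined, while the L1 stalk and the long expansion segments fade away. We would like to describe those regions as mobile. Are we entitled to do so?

Ask first what has happened to the particles. When subunits are purified and stripped of their gradient sucrose, they can clump and their outer RNA can become disordered, possibly through contact with a concentrator membrane or the air–water interface. With such a sample, you would keep around 12% sucrose in the stock and 1.2% on the grid, and see whether the density came back before discussing motion.

But these particles were frozen inside cells. They never went through a buffer exchange, touched a concentrator or met the air. That source of damage is absent, and there is no reason to run a sucrose control.

So we proceed in the ordinary way. We calculate local resolution, filter the map more strongly and lower the contour to look for broad, weak density. If we have enough particles, we classify with a soft mask around the stalk to separate its positions. And yes, we describe the fading as consistent with mobility, which is just what we expect of the L1 stalk and long expansion segments.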